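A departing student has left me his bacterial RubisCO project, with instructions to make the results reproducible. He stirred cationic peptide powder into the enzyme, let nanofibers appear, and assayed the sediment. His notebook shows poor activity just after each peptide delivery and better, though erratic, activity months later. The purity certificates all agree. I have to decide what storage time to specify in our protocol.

Shelf time is an unreliable control. The powder may be partly assembling, sparing RubisCO from inhibitory monomers, so I should finish that process deliberately before the two meet. I'll sonicate 3 mM peptide briefly, leave it three days at room temperature, and spin it cold for an hour at 400,000 g. Replacing the supernatant with fresh buffer removes residual monomer. Then the enzyme can bind for 18 hours at 4 °C. My diagnosis is unproven for this peptide, so I'll also test fresh solution against equally concentrated isolated fibers, with a peptide-free control.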